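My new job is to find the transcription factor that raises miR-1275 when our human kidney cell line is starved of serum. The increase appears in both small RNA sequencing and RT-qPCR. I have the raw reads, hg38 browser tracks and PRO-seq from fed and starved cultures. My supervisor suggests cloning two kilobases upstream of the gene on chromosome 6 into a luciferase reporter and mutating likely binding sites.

The whole reporter project assumes that chromosome 6 supplies the induced RNA. However, miR-1275 also lies within a 50-nucleotide transcript from the spacer promoter of ribosomal DNA (rDNA), and hg38 lacks most rDNA. I could spend months dissecting a promoter unrelated to the increase, so I'll work in this order.

1. I'll query a telomere-to-telomere genome with the mature sequence alone. Including the annotated hairpin's flanks could hide other candidates.

2. I'll remap both conditions with rDNA filtering disabled and multimappers allowed. My counting reference will contain the annotated locus, housekeeping genes and one entire rDNA unit, about 45 kilobases including the intergenic spacer. A tall peak on that unit will represent many repeats stacked together.

3. I'll examine nascent 3′ ends in our PRO-seq, strand by strand, and add PRO-cap to locate starts. Boundaries should fit the small RNA, and only reads extending past the common sequence can separate the loci. Any candidate within the transcribed spacer will be buried under ribosomal precursor signal. For those, I'd use NET-seq with α-amanitin and rRNA depletion, seeking reproducible peaks of about 50 nucleotides with predicted hairpins. I'll verify boundaries in a second cell type.

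4. Most importantly, I'll delete the chromosome 6 hairpin, sequence the clones and assay mature miR-1275 in clones and parents, both fed and starved. A synthetic pool lacking it will be my blank. The clone-to-parent ratio estimates other sources' share of total mature output. Nascent signal and copy number cannot supply that ratio, and Dicer depletion cannot identify a locus.

Published findings conflict, and the annotated gene may be the real supplier in some cells, so I have to check ours. If deletion removes the induced RNA, I'll build the reporter around the mapped start. If induction persists, I'll investigate the other candidates before choosing a promoter.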